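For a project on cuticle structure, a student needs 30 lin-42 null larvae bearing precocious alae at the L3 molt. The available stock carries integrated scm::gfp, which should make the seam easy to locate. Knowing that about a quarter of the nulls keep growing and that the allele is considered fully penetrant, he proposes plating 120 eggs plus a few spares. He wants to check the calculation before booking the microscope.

The estimate of 120 eggs wrongly gives the marked stock the penetrance of an unmarked mutant, and it could leave him with almost nothing to image.

A useful larva must first reach the molt, with probability s, and then make alae, with probability p. Thus N eggs yield N × s × p useful larvae on average, and N = 30/(s × p). Setting s = 1/4 gives 120 only if p = 1.

However, p depends on the particular reporter. Multicopy scm::gfp pushes it toward zero, raising N into the thousands. With mlt-10::gfp, expect to need roughly four times the original estimate. With elt-5::his-24::mCherry, also hypodermal, p should remain near one.

These are rough guides from a single allele, so he should measure p first. He should hatch marked and unmarked nulls on food without crowding, then inspect about 20 of each by DIC at the L3 molt, noting absent, partial and complete alae. If the marker lowers the yield, he should use unmarked animals or a similarly tested elt-5 strain, and recalculate with a margin.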